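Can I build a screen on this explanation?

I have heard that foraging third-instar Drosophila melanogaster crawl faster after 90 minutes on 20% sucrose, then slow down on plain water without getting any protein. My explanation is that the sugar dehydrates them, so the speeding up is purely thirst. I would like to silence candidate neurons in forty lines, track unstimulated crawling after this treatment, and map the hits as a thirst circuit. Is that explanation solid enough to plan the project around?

The usual approach is to compare sucrose-treated larvae with fed ones and assign the difference to a single need. Its flaw is that these larvae have at least two, since they drink about twice as much and also eat more yeast.

Thirst is the likely driver of the crawling. At 0.58 M, sucrose probably pulls water from the tissues, and 15 minutes on water does bring crawling back to about fed levels. However, that transfer also ends sugar exposure and adds handling and time. Protein hunger may also work together with thirst, so "purely thirst" goes too far.

I would organize the screen this way.

1. Hold larvae for 90 minutes on standard food, paper soaked in 200 g/L sucrose, water-soaked paper, or complete food containing 20% sucrose. Keep rinses short and uniform in case they rehydrate the animals.

2. Run separate 15-minute dye assays for water and yeast. Both groups on paper should eat more yeast, but of those two, only the sucrose group should drink more. Yeast intake stays normal on the sweetened complete food.

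3. For your control genotype and each hit, divide one sucrose-treated batch between water and fresh 20% sucrose for 15 minutes. Rinse identically, and track both beside equally handled fed larvae.

4. Interpret any speed increase by what reverses it. Recovery on water alone points to water balance or sugar load. Recovery in both halves points to handling or time, and recovery in neither makes protein the next rescue to try.

5. Track your hits after starvation on wet paper too. Ordinary larvae speed up there while drinking normally and slow when refed, so hunger is the natural reading of that response.

Substituting 23.2% sucralose will not settle the matter. It has similar osmolarity, but given alone it starves larvae, which itself speeds them up.

Go ahead, but describe it as a screen for sucrose-induced crawling that likely involves thirst, and measure drinking in every hit before placing it in a thirst circuit.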